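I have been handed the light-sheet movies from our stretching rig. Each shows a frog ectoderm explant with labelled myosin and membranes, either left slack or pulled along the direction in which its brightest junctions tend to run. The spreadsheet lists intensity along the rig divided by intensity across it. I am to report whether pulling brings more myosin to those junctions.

Pulling also swings bright junctions into line, which could raise that ratio without adding myosin. I'll fit each cell's junction intensities against angle from the rig: I(θ) = m + a·cos2θ + b·sin2θ. I need A = √(a² + b²) before averaging, or differently oriented cells will cancel. Comparing A and dA/dt across explants tests recruitment, while |½·atan2(b, a)| separately measures misalignment. If only the angle changes, that points to rotation. Findings elsewhere are mixed, so I'll check both, with confidence intervals.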